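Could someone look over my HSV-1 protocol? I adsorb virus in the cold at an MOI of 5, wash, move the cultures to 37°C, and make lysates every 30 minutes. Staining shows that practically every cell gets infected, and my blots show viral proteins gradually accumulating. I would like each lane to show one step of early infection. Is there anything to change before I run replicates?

Shift the cold-bound cells rapidly to 39°C and keep them there, since this tightens expression onset most. Also raise the MOI to about 20, which helps timing even though you already infect nearly every cell.

Your current lanes mix cells that started hours apart. Stricter entry control is unlikely to help, because much of that spread seems to arise inside the nucleus.

Include time-matched 39°C mocks. The evidence mostly involves a heat-responsive reporter in Vero cells, so check a native gene's onset in individual cells at both temperatures.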